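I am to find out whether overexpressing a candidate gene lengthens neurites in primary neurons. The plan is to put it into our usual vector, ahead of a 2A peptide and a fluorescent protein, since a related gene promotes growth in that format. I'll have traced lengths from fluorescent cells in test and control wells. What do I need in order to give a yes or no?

These data arise by choosing cells for their glow and then crediting their growth to another protein. The glow can't tell me whether that protein is fully active. KLF6 is the warning here: in transfected rat cortical neurons, it promotes less growth when placed ahead of T2A-mCherry than when untagged, and it can look inactive. The reason is unknown, as is whether my gene would suffer too. Its relative's success doesn't answer that.

So a "no" from our usual vector isn't enough. I need the linked gene, the untagged gene and inert EBFP running together, with the same backbone and total DNA. I'll find the linked cells by their own reporter and mark the others with one part EGFP plasmid to four parts test plasmid. I'll stain to confirm overexpression, then compare the two versions directly as well as against EBFP.

If both are flat, that says nothing about linkage, and I'll check expression and the assay. I'll keep our usual vector only if it beats EBFP and matches the untagged gene with adequate precision.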